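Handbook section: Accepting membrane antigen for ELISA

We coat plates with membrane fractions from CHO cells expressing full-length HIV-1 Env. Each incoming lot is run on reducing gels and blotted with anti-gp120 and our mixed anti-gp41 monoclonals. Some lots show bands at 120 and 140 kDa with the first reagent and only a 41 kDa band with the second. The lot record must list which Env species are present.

Record the 140 kDa species as probable gp160, since anti-gp41 mixtures can overlook precursor despite staining free gp41 heavily.

1. Blot with 2F5 (2 µg/ml), provided the strain carries its membrane-proximal epitope. Specific signal confined to the upper band, however weak, supports gp160.
2. Include Env-free membranes to reveal background, and comparably loaded gp160, without whose detection a blank means nothing.
3. Deglycosylate completely with PNGase F and probe for gp120, because precursor yields roughly 90 kDa and gp120 roughly 60.
4. Add a GNA lectin blot, which should favor the precursor's immature glycans.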